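A millilitre of serum holds tens of micrograms of the protein C1r, yet an assay built from small, tightly binding antibodies can find almost none. Remove calcium, so that the complex containing C1r falls apart, and the signal appears. Its companions were probably in the way.

Now take HIV envelope protein on a cell. One antibody may barely stain it, because a sugar chain overhangs the place where that antibody lands, while another, directed elsewhere, shows plenty. Both assays confuse being hidden with being rare, and between them they suggest two tests: lift the cover, or change the probe.

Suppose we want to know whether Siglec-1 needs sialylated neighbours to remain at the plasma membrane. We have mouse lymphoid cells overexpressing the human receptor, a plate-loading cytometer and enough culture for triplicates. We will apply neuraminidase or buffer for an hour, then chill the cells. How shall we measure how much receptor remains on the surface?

Our intervention takes away the very molecules that sit against the target. That can change the fraction we detect along with the number we hope to count. The sialic acids are our version of C1r's companions, or of the overhanging sugar, and they make control cells read low. Uncovering the receptor could thus disguise a real loss, or suggest a gain where there is none.

Since lifting the cover is already our experiment, we must choose the probe with care. Clone 7-239, nanomolar though it is, stains more strongly after neuraminidase because access improves. Clone 7D2 changes little. You couldn't have guessed that, since both recognise the terminal domain and both block ligand.

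Use 7D2 for approximate abundance, with 7-239 in separate wells to follow exposure. Titrate on both groups, and verify desialylation by a fall in MAL-II lectin staining. If 7D2 shifts substantially, confirm by surface biotinylation and immunoblotting before you claim that receptor has moved.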